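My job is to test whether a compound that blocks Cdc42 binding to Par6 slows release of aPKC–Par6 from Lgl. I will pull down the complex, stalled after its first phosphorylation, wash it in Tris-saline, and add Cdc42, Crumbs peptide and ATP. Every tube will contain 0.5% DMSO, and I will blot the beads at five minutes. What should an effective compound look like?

Solvent effects come to mind first, but DMSO is matched throughout, so they won't explain a difference.

What I am assuming is that a washed complex is the same as the one in the cell. Procedures that clear away unwanted material also tend to take whatever is least firmly attached. In Toxoplasma cysts, detergent meant to admit antibodies can pull a protein off the rim, making it look naturally absent there.

For me, the wash is the extraction and ADP is the probable loss. The stalled kinase is thought to retain it until Cdc42 and Crumbs help it out. Isolated complexes act mostly empty, and ATP releases roughly 80% within minutes without any regulator. Even a perfect Cdc42 blocker would therefore look nearly inactive, and I might discard it.

I need release to depend on the regulators again. I will preincubate the beads in 10 µM ADP with 10 mM MgCl2, starting with 15 minutes. Then, at 16 °C, I will add regulators with or without compound, followed straight away by 100 µM ATP, and take several samples up to 15 minutes. ATP alone should release little, and uninhibited regulators nearly everything. Once those controls separate, an effective compound should shift the curve towards that of a reaction lacking Cdc42.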